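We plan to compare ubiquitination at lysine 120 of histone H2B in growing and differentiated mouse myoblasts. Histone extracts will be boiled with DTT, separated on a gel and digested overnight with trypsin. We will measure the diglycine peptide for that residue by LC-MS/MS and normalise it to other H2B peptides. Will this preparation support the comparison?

A hurried report would err if it used such samples to declare cysteines and serines free of ubiquitin. A diglycine signal requires the attachment bond to last until measurement. Cysteine holds ubiquitin through a thioester, which DTT cleaves, and serine holds it through an ester, which suffers from heat and long alkaline incubation.

Here the only target is a lysine. Its isopeptide bond is an amide that withstands boiling, DTT and overnight digestion, so the 114.0429 Da remnant stays attached. Prepare the histones as planned and compare the normalised signals.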